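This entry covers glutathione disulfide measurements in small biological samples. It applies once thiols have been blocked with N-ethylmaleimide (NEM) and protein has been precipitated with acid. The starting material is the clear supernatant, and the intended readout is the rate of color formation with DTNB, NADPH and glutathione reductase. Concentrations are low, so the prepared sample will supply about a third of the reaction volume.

1. Remove NEM with five volumes of 1-octanol, which preserves about 95% of the cycling rate. Dichloromethane loses about half, and chloroform and ethyl acetate lose more, probably because dissolved solvent inhibits the reductase.
2. Shake for two minutes, spin, and discard the upper layer, which holds the extracted NEM.
3. Extract three times in total, because each round leaves a fifth behind.
4. Neutralize and assay without evaporation, since very little octanol dissolves in water.
5. Process standards identically to prevent bias. Matching alone cannot restore signal lost to an inhibitory solvent.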